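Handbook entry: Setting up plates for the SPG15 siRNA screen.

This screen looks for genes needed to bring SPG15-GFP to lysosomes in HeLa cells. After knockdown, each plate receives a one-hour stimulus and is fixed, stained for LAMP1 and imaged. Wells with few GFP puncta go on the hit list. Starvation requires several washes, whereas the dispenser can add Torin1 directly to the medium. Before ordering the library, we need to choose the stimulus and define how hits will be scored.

Most people would try Torin1 first, since it switches off mTORC1 without washes. However, it drives SPG15 off lysosomes within the hour, removing even the basal puncta, so control wells would resemble hits.

1. Use starvation as the stimulus. It releases mTORC1 from lysosomes and increases SPG15 recruitment. Torin1 and rapamycin trap mTORC1 there, where it may exclude SPG15, although competition is unproven.
2. Pilot vehicle, starvation, 250 nM Torin1 and 200 ng/ml rapamycin. The imaging evidence is qualitative, so you must measure your own assay window.
3. Stain the pilot for mTOR. It should disperse with starvation and remain punctate with the drugs, a difference that substrate phosphorylation cannot reveal.
4. Include RagC knockdown on every plate to define the floor.
5. Count puncta per cell at a fixed threshold, including empty cells. Brightness misleads because released protein can make cells look brighter.
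6. Score starved wells as (well mean − floor) / (non-targeting mean − floor). Retest those nearest zero, since they have lost the most recruitment.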